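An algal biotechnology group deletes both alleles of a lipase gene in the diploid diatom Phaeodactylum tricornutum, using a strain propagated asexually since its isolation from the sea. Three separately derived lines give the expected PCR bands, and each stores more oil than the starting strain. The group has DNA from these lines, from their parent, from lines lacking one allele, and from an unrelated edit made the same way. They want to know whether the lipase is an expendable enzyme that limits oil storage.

Compare the whole genome of every null with its immediate parent and the control edits before judging either survival or oil storage.

**1. What could that comparison reveal that the PCR cannot?**

It could reveal that much of a chromosome has become homozygous. Such loss of heterozygosity (LOH) can arise during editing, and a damaging deletion may spare only cells that have it. Separate lines can therefore share both the intended deletion and thousands of unintended genotype changes, which might raise or lower oil content. Their agreement cannot separate these causes, and PCR reports only on the target.

**2. How is the analysis done?**

Write down how many transformations and colonies produced the nulls. A poor yield is suspicious, but a good yield does not clear them. Sequence all the DNA samples and identify the parent's heterozygous positions.

For each line, graph alternate reads / total reads at those positions along every chromosome. This graph matters most. Values near 0.5 mean that both alleles remain, whereas runs at 0 or 1 mean LOH. Zoom in beside the lipase gene, where a tract may span less than a kilobase.

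Next, calculate copy number in windows of about 500 bases as 2 × window depth / median nuclear depth, leaving out plastid and mitochondrial reads. LOH at two copies is copy-neutral, one copy indicates loss, and three indicates gain.

Line up the tract ends and surviving haplotypes. Suspect the method if controls are affected just as often. Suspect selection if only nulls are affected, particularly if they keep the same haplotype, while allowing for coincidence among so few lines.

**3. How does the outcome change the report?**

If the nulls remain heterozygous and otherwise sound, call the lipase dispensable in the conditions used. If all show large LOH, its essentiality in the parent is unknown and the oil phenotype is confounded. Test survival by withdrawing a covering copy from a confirmed heterozygous line and sequencing whatever grows. Test oil storage with sequenced single-allele deletions or each null's own add-back, remembering that rescue applies only to that background.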